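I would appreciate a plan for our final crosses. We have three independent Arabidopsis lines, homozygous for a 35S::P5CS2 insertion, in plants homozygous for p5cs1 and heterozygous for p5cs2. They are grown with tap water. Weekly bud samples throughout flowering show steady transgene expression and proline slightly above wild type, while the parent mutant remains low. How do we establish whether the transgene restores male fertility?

Go ahead under your present conditions. In some lines, 35S-driven P5CS goes quiet around flowering and proline drops to the mutant level, which is when watering with 100 mM NaCl twice weekly can help. Your buds maintain expression and proline throughout flowering, so salt is unnecessary.

1. Genotype the pollen donors to confirm that each carries the p5cs2 allele. Grow all three lines beside wild type and the untransformed parent, with the same watering and randomized positions.
2. Take at least three inflorescence samples per genotype for free proline during the crossing period. If practical, assay stage 9–10 anthers and pollen separately to learn where the proline ends up.
3. Mount pollen from several plants per line and count normal and aberrant grains without knowing their identity. A little under half should be aberrant in the parent. Full rescue would leave hardly any.
4. Emasculate wild-type buds and pollinate them with each line and with the parent. Leave a few emasculated flowers unpollinated to check for accidental selfing.
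5. Genotype the offspring with an assay that distinguishes the mutant p5cs2 allele from both the native gene and the transgene. Divide the number of carriers by the number tested, and report a confidence interval for each line. Transmission near zero means no rescue, while 50% is expected for complete rescue. Better shape can accompany poor fertility, so report both measures.
6. Run a pollen-specific P5CS line through the same procedure as a positive control.
7. If your lines fail to rescue, conclude that proline made where 35S is active is insufficient, even at normal floral levels. Test a tapetum-specific driver before extending that conclusion to every tissue around the pollen.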